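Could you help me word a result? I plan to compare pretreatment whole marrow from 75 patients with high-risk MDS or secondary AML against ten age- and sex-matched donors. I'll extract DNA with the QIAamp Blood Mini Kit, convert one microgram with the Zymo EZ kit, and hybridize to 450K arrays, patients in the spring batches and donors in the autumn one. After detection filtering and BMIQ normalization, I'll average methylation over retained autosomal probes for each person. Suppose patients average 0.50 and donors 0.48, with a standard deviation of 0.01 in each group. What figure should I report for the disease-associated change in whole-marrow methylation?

The observed difference is 0.02 in mean beta value, or two percentage points. The difficulty is that every patient is run in spring and every donor in autumn, so disease status and batch are completely confounded.

That would matter little if batch effects were much smaller than your difference. On 450K arrays, however, changes in bisulfite conversion, reagent lots, chips and scanner performance can plausibly shift mean beta by roughly 0.01–0.02, in either direction. Averaging many probes removes random noise but preserves a shared shift. The small standard deviations do not help, because an offset affecting all donors adds nothing to their spread.

Detection filtering removes failed measurements, and BMIQ aligns the two probe types within each sample, so neither removes this offset. ComBat or a batch covariate cannot separate it from disease either, since no batch contains both groups. The true difference could be larger, smaller or absent.

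Ideally, randomize patients and donors together across conversion plates and chips. Otherwise, reconvert and rerun a representative set of patient DNAs alongside the donors in autumn, giving both a within-batch comparison and an estimate of the offset.

As planned, there is no defensible figure for the disease-associated change. You could write only: "Mean beta was 0.50 in patients and 0.48 in donors, but the groups were processed in separate batches, so the 0.02 difference cannot be attributed to disease."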